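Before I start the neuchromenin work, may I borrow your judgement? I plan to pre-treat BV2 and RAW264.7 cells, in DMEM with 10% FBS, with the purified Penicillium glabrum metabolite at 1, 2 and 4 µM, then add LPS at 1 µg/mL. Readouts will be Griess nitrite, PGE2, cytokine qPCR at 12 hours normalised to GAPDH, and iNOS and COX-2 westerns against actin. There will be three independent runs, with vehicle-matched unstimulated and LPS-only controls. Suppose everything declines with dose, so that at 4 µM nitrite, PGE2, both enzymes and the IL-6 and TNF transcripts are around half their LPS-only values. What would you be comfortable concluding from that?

If this result proved misleading despite clean controls, the likeliest unseen cause would be toxicity, since neither control contains neuchromenin. Losing half the cells could halve nitrite and PGE2. It would not, however, halve cytokine transcripts relative to GAPDH or enzymes relative to actin, because those references disappear with the cells. Substantial killing on top of that suppression should push the secreted products well below half. Their similar declines argue against cell loss as the main explanation.

Sublethal injury is harder to exclude, because impaired transcription or translation affects newly induced products before stable housekeeping pools. It would have to halve induction in both lines while causing little cell loss. That is possible but less likely, particularly if morphology, RNA yield and protein yield hold steady. A parallel viability measurement at 4 µM with LPS would be an inexpensive check before describing the dose as non-toxic.

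The supported conclusion is that neuchromenin dose-dependently dampens the LPS-induced inflammatory response in both mouse cell lines, by about half at 4 µM, with reduced iNOS and COX-2 expression plausibly explaining the lower nitrite and PGE2. The data would not identify a molecular target, establish pathway selectivity or demonstrate activity in animals.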